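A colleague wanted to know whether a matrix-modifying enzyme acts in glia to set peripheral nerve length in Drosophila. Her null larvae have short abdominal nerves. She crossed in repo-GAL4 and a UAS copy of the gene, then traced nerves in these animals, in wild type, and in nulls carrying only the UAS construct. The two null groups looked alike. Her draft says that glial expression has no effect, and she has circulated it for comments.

Using UAS-only mutants as the baseline covers leaky expression, but it assumes that adding the driver changes nothing else. That is unsafe with repo-GAL4, a homozygous lethal insertion in a gene that glia need to differentiate. One copy can worsen a mutant even though the driver stock looks healthy. If it shortened these nerves further and the enzyme restored the lost length, her two groups would match despite substantial rescue.

She should trace nulls with one copy of the same driver chromosome and the same reporter, but no UAS gene, avoiding Tubby larvae. Call their mean D, the rescue mean R, and the wild-type mean W. Because the defect is shortening, the length recovered is R − D, which needs a confidence interval. The fraction recovered is (R − D)/(W − D).

Little is known about how widely this interaction occurs, so adding plain nulls to compare with D is worthwhile. Any partial recovery might only correct the driver's contribution and should be confirmed with an independent glial driver. For now, her draft can say only that normal nerve length was not restored.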